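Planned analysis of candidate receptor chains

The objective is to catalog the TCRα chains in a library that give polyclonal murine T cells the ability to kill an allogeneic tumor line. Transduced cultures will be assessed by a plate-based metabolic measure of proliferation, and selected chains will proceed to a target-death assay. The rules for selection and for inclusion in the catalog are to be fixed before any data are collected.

Selection will use two parallel stimulations, one with tumor and one with splenocytes of its MHC haplotype. In the C57BL/6 response to P815 in vitro, tumor stimulation alone excludes about half of the true killers, and splenocytes recover them. We will guard against a similar loss here. A chain will proceed if either response significantly exceeds its own background and the corresponding untransduced and vector-only responses. The target-death assay will be decisive: we will catalog chains that kill the allogeneic line above both controls and spare a syngeneic tumor.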